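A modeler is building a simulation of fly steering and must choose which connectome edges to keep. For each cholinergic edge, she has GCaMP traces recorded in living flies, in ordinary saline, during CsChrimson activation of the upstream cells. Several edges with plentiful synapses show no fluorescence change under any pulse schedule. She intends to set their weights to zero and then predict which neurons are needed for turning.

Those predictions depend on what a zero means. As a rough model, write the measured signal as

R = g × max(0, wS − I − θ) + N,

where g is indicator gain, w connection strength, S presynaptic activity, I inhibition, θ a threshold and N spontaneous activity.

A flat trace implies only that wS ≤ I + θ, which allows a substantial w. Increasing the light may fail because S saturates and can itself recruit inhibition.

The informative change is therefore to reduce I. Apply 150-300 µM picrotoxin plus 50 µM CGP54626 for 15 minutes, then repeat the stimulation in that bath. Image the dendrites, where the input arrives. These doses have narrow support, so test both ends of the range.

Lowering I also raises N, even when w = 0. Hence, require responses time-locked to stimulation and absent from equally treated flies lacking the CsChrimson driver.

Keep edges that pass, marking them as suppressed in saline and possibly indirect. Their amplitudes under drugs are not physiological weights. Edges that stay silent remain unknown, so simulate turning with and without them.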